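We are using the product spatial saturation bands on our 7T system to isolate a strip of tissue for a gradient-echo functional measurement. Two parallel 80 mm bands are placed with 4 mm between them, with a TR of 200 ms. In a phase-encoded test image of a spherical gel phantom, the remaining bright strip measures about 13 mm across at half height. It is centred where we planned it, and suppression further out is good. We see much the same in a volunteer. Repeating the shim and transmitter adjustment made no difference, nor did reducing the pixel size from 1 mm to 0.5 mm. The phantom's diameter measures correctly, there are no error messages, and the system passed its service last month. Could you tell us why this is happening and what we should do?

The likeliest cause is the soft edges of the saturation bands. A pulse's transition zone scales roughly with band thickness divided by its time-bandwidth product, and product pulses are designed to suppress broad regions. On an 80 mm band the transition can easily span 10 mm, and you only need effective saturation to start 4.5 mm further out on each side to turn 4 mm into 13 mm. That fits a centred strip with good distant suppression, unaffected by shim or pixel size.

To check, keep the 4 mm gap and image the phantom with bands of 80, 40 and 20 mm. If the edges are responsible, the width should fall to very roughly 8 to 9 mm and then 6 to 7 mm. One fix is then to define the strip with two thin bands, 15 to 20 mm thick, and cover the remaining tissue with thick bands overlapping their outer halves. Keep the thick bands' inner edges at least 10 mm from the strip. Extra bands cost SAR and time, so you may need a TR nearer 250 ms. A small surface coil can make the outer pair unnecessary.

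You can also narrow the nominal gap, and may need a negative one, with the bands overlapping on the console. The right gap varies between systems, so step down from 4 mm, measuring width, signal outside the intended strip, and centre signal against an unsaturated reference. Overlapping transitions suppress the strip itself, so continue only while temporal SNR stays adequate, which realistically means a width of 6 to 9 mm. Judge each version at your functional TR and flip angle, confirm it in a volunteer, and report the measured width.

If the width barely changes with band thickness, suspect incomplete saturation at the edges, from a low local flip angle or recovery before excitation. Check a B1 map, since the global transmitter adjustment can miss local shortfalls at 7T. Then raise the saturation flip angle if it is accessible, and remove any modules between saturation and excitation.

If you need a true 4 mm, you will probably need sharper custom saturation pulses through a research sequence, with two thin, sharp bands about 3 mm apart and two thick outer ones. Otherwise, use zoomed EPI, or a spin-echo line formed by crossed excitation and refocusing slices, which is sharper but has considerably less BOLD sensitivity.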